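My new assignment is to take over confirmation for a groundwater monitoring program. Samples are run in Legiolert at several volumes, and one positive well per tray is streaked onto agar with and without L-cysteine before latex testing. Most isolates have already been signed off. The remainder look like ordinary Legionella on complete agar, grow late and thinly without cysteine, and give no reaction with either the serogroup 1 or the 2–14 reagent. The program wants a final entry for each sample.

What catches my attention is that the colonies look typical and struggle without cysteine. Some environmental L. pneumophila behave this way and also miss both latex reagents, so rejecting them on those two tests would undercount the species. Another subculture will not settle anything, since the weak growth can persist on fresh agar.

My first move is therefore to label each one "presumptive L. pneumophila, identification pending." If I cannot get species-level testing, that label stays.

Next I will run mip qPCR directly on well fluid, which avoids days of further culture. I will centrifuge 1 mL at 13,000 × g for two minutes, resuspend in 200 µL of water, heat at 95°C for ten minutes, and use 1 µL per 10 µL reaction. As an alternative, or for conflicts, I can run duplicate MALDI-MS on a colony or a washed, extracted pellet. I need at least one score above 2.00, and "no identification" is inconclusive.

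If either method identifies L. pneumophila, I will report it as confirmed and note the atypical results, including the cysteine result wherever a prescribed method requires it. A mip-positive sample lacking the serogroup 1 marker srkA goes down as non-serogroup 1.

If a well fails, I will try the other positive wells and dilution trays, because competitors may interfere at larger volumes. Only when those also fail will I call a false positive, ideally with MALDI-MS naming a cross-reactor such as Stenotrophomonas maltophilia.

For counts above an action level, I want both methods to agree. I will also check the latex positives, since latex can wrongly indicate serogroup 1.

I should remember that qPCR does not show viability. The evidence for this pattern is narrow and may reflect one strain, so only identifying our own isolates will tell me whether it occurs here.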